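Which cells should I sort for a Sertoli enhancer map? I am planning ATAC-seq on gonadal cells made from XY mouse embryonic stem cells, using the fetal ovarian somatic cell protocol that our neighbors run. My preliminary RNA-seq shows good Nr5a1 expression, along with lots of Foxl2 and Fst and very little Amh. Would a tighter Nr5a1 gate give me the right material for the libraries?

Profiles like yours arise because that protocol steers even XY cells toward an ovarian fate, so tighter gating would still map ovarian enhancers. Repeat the differentiation, adding **20 μM IWR1 on day 4** to inhibit WNT, and keep **BMP4 at 20 ng/mL and FGF9 at 2 ng/mL**. Preferably use 10% KnockOut Serum Replacement. Although BMP is pro-ovarian in embryos, Sertoli-like cells form without its removal, and extra FGF9 cannot replace the inhibitor. Around day 8, sort Nr5a1-high, Sox9-high, PDGFRα-negative cells, and confirm high Amh and low Foxl2 before making libraries.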